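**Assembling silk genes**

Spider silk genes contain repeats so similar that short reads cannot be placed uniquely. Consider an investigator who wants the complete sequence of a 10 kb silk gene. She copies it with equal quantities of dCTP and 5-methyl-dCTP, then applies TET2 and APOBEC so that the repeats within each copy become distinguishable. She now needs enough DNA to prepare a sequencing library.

The distinguishing marks arise because unmethylated cytosines become uracil while protected ones remain. Although the marks are now permanent, such long molecules may amplify poorly with ordinary nucleotides. The subsequent PCR should therefore contain 5-methyl-dCTP too, which can restore full-length yield while preserving the sequence. A starting mixture has 100 µM each of dCTP and 5-methyl-dCTP, 200 µM of the other three nucleotides, and a compatible uracil-reading, long-range polymerase. Evidence for the effect is narrow, so each new target warrants a gel comparison against ordinary dNTPs.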